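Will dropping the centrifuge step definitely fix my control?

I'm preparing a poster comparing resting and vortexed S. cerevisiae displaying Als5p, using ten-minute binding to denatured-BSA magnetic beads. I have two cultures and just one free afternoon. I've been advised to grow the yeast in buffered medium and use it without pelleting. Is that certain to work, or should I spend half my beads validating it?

Yes, it avoids the increase caused by pelleting, and you don't need a validation run. One spin followed by gentle resuspension raises initial adhesion and aggregation in Als5p yeast about 1.7-fold. Vortexing raises them further, so a spun control would make the total handling effect on your poster look too small. Cells that never form a pellet cannot acquire the increase from pelleting. They still get pipetted and shaken, which is why you keep transfers gentle and shaking fixed.

Use selective synthetic medium with the required supplements, 2% galactose and 50 mM MOPS at pH 5.5. Once the OD reaches at least 1.0, draw six 1 ml aliquots per culture and vortex three. Give every tube one bead per ten cells and 10 minutes at 170 rpm and 24°C. Collect magnetically, wash once with 500 µl TE, and shake gently for 20 minutes in 300 µl of 1 M NaOH. Read the OD600 of 200 µl without beads.

Spend your afternoon on those twelve tubes, and plot the untouched ones as your resting control.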